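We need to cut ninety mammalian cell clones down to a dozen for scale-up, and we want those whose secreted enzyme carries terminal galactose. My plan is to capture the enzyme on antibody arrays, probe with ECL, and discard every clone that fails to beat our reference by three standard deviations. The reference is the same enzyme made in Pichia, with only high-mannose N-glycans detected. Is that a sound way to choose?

Keep every clone until you have tested the reference with ECL. This lectin can bind denatured Pichia-made GGT1 whose detected N-glycans are all high-mannose. If your enzyme behaves similarly, an inflated threshold could make you discard good clones. Laboratories get differing results, so compare the reference, a known positive and buffer in triplicate at two or three inputs covering your range, with equal capture confirmed by antibody. Proceed with selection if the reference remains at background and the positive binds. If the reference binds, validate a substitute first.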